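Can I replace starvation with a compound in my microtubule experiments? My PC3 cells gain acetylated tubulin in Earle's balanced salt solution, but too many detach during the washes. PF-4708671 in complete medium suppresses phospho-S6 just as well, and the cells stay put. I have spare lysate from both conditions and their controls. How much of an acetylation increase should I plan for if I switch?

Blot your spare lysates for phospho-Thr389 and total S6K1 before switching. You should find that starvation strips this phosphate while PF-4708671 makes it accumulate, even though the drug is working. Matching phospho-S6 bands hide that difference.

Plan for acetylation to go down. The current explanation is that it depends on dephosphorylated S6K1 in the cytoplasm. Starvation supplies that form, whereas the inhibitor uses it up and may send the protein into the nucleus. For your purpose, the compound behaves more like a knockdown.

Support is limited to blots in one line, and there is no standard effect size. Measure yours with several doses at three hours and several times at 10 µM, keeping vehicle controls and a starved sample. Normalize acetylated tubulin to total α-tubulin, divide by the vehicle value, and look for results below one.

If you see them, avoid claiming that acetylation requires kinase activity, because you changed phosphorylation too and may have hit other targets. That question needs S6K1-deficient cells and mutant rescue. To keep studying starvation, stay with the salt solution and try coated plates.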